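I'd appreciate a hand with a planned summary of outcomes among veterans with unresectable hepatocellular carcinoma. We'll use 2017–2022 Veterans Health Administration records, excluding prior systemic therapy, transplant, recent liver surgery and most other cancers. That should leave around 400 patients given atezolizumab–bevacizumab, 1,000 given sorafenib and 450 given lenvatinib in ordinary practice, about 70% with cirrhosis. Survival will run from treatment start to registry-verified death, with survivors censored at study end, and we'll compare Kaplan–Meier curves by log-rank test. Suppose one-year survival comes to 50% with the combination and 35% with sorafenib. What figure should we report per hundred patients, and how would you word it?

I get 50 minus 35, or 15 per hundred, but I want to follow a patient through treatment before wording that. A veteran with cirrhosis is first assessed for liver function and bleeding risk. If he has untreated varices or a failing liver, he may be steered away from bevacizumab, and he is also likelier to die whatever his tumour does. If he presented before 2020, the combination was hardly an option. Selection and treatment era could plausibly account for several points of the gap. That limits how much I can credit to the drugs, but leaves the description of what happened intact.

Next I wonder whether he is followed long enough. Combination patients start later, so more are censored at study end. However, those starting in 2020 and 2021 can reach a full year, and Kaplan–Meier handles the shorter follow-up. Late starters would need a very different prognosis to shift the estimate much, which seems unlikely. If he stops or switches treatment, his death still counts under his starting regimen, as it should here.

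I would report 15 more survivors per hundred at one year, worded like this: "Among veterans with unresectable hepatocellular carcinoma, an estimated 50 of every 100 who started atezolizumab–bevacizumab were alive one year later, compared with 35 of every 100 who started sorafenib, or about 15 more per 100. This unadjusted comparison from routine care may reflect differences between patients as well as treatments."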